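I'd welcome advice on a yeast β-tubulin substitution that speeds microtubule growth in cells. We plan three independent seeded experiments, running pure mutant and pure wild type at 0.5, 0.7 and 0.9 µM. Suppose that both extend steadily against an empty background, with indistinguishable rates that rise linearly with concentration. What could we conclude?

Fast growth in cells raises the possibility of a protein that assembles too readily for standard conditions. Such subunits can come together in solution and spoil measurements on seeds. That is why some mutants must be diluted below the wild-type range or, failing that, blended with wild type.

For this to matter, however, your concentrations would have to exceed the mutant's usable range. Steady extension, an empty background and a linear response put all three inside it.

You could therefore read the result at face value: the substitution has no detectable effect on elongation of pure tubulin under these conditions. A mutant can grow faster in cells and still match wild type when purified, though your experiment wouldn't explain why. Compare rates at the matched concentrations, and report both fitted slopes with their uncertainties.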